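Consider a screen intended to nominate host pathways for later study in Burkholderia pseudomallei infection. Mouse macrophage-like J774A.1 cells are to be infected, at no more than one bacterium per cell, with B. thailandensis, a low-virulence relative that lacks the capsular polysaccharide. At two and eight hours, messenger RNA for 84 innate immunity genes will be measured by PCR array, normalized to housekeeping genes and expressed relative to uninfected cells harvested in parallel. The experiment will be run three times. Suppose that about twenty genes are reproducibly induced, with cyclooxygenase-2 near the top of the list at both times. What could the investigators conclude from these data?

Let's imagine that the housekeeping genes were steady, the uninfected cells were quiet and all three runs agreed, yet our leading candidate later proved irrelevant to B. pseudomallei. Where could we have gone wrong without seeing it?

Working backwards, we first reach the change of organism. The missing capsule could alter uptake and recognition, and none of our controls tests that. But for the nomination to fail here, the pathogen would have to leave these genes largely uninduced. The two species share major innate stimuli and much of their intracellular lifestyle, including escape into the cytosol. We should expect differences in strength and timing, but losing a leading response such as cyclooxygenase-2 altogether seems unlikely.

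One step earlier, we ask which cells made the RNA. At this dose many will contain no bacteria, and they can still respond to shed lipopolysaccharide or cytokines. Much of our list is probably a general response to Gram-negative bacteria. That would undermine a claim of specificity to intracellular Burkholderia, but a shared pathway can still influence infection, so it does not spoil a screen for candidates.

Finally, a transcript may rise without its product affecting bacterial survival. That will probably be true of several hits, and sorting them out is the purpose of the later study. Strong induction at both times makes cyclooxygenase-2 a credible choice, although its rank partly reflects low resting expression.

We can conclude that exposure to B. thailandensis reproducibly induces about twenty of these 84 genes in J774A.1 cultures, with cyclooxygenase-2 among the strongest at two and eight hours. The screen has done its job of nominating pathways. We would next confirm cyclooxygenase-2 protein and prostaglandin E2 production with B. pseudomallei, ideally in primary macrophages, and test whether inhibiting the pathway improves bacterial control.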